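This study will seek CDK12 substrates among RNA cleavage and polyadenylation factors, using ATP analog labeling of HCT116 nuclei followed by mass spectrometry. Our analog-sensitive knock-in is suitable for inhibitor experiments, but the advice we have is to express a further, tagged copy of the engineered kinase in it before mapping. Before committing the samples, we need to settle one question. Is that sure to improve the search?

Yes, for CDK12 in HCT116 nuclei under the established labeling conditions. Left alone, the knock-in labels faintly and misses even the polymerase II C-terminal domain. Additional kinase exposes that substrate and multiplies candidate sites about fourfold, although many newcomers could be off-target.

We will therefore introduce Flag-tagged analog-sensitive CDK12 and confirm increased expression and cyclin K binding. Candidates will be checked against inhibitor phosphoproteomics at endogenous kinase levels, with THZ531 included to cover CDK13 compensation. Priority processing factors will then be tested with purified enzyme.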